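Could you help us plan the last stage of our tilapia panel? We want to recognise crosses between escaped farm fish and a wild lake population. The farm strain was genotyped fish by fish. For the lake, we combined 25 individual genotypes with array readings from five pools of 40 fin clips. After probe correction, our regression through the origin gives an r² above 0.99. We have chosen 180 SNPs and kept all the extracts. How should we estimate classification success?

Begin by finding out how much the pools exaggerate the gap between lake and farm. Your r² cannot tell you, because a fit through the origin can look superb while individual frequencies are off by several percentage points. Such errors raise Fst, and undetected rare alleles probably raise it further. Setting a pool aside for testing leaves both problems in place.

1. Genotype the members of some lake pools individually, ideally fish that did not contribute to the probe correction. Compute Fst against the farm strain twice, once from those genotypes and once from the matching pools. Do this for the whole array and for the panel. An excess of several percent or more is plausible, but evidence on its size is sparse, and degraded fin clips may do worse.

2. Where the pooled lake frequency is 0 or 1, substitute ε or 1 − ε. Try 0.025, then let the genotypes show you how common the supposedly absent alleles really are.

3. Take each lake frequency f and draw repeatedly from Beta(kf, k(1 − f)), beginning at k = 200. Stop at the first draw closer than f to the farm frequency. The lake baseline needs this even though part of it was typed individually. Leave the farm baseline alone.

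4. Simulate the two parental populations and recompute panel Fst. Aim for a reduction no smaller than the panel excess from step 1, lowering k to get a bigger shift. Once you reach it, simulate F1s, F2s and backcrosses and score their assignment.

5. Repeat with farm and wild populations that had no influence on which SNPs you chose, because selection bias is a separate problem.

Present the outcome as a conservative forecast from a heuristic whose only evaluation has been in simulation. Do not publish the shifted values as your best estimates of the lake's allele frequencies.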